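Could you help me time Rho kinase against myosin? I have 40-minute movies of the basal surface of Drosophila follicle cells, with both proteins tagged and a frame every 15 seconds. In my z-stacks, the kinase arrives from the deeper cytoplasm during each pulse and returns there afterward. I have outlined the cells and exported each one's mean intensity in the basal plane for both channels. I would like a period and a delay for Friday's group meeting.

A rushed calculation could name the wrong protein as the leader, because programs differ in how they sign a lag. Your cell outlines, however, are fine.

Whole-cell means mislead when a protein shifts within the imaged plane, as myosin phosphatase does, so that one area's gain cancels another's loss. Your kinase enters from deeper cytoplasm. Each arrival raises the basal mean, so the traces you exported already contain the timing you need.

1. Correct both channels for bleaching, since a shared decline adds correlation unrelated to pulsing.
2. Divide each trace by its own mean.
3. Read the period from the first autocorrelation peak after zero lag.
4. For each cell, compute C(τ) = corr[myosin(t), kinase(t + τ)] and locate its peak. A negative τ means that the kinase leads. Confirm your program's convention on a trace you have shifted yourself.
5. Summarize the periods and delays across cells, including their spread.

Expect the kinase to lead by roughly a minute, or about four of your frames.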